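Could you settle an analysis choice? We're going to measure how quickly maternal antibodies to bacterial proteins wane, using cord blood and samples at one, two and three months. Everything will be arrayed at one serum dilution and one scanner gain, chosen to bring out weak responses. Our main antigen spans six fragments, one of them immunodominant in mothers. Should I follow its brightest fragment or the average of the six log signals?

You have a very strong signal sharing a measuring range with much weaker ones. When the strongest lies beyond the top of that range, it can change considerably and still read the same, and a score that selects the highest reading inherits that false steadiness.

With settings tuned for weak responses, your immunodominant fragment may stay at the ceiling for the first few visits while the other five fade. The maximum would show little loss, and you would overestimate how long maternal antibody persists. That is a suspicion about your assay, but it makes me lean towards the average.

Look at the raw intensities for saturation, and then ask whether the six fragments fall together. Finding the same one on top at every visit tells you nothing about this, because a saturated spot would do exactly that. Instead, take pairwise correlations of normalised log signals across visits, average them over pairs and babies, and compare them with those of proteins near background. Plot each fragment too.

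If the brightest holds level as the rest decline, use the average of all six throughout. Don't drop the bright one, which may carry the strongest real response. Since averaging only reduces the masking, show that region's curve and the other five separately if the combined decline still looks slight.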